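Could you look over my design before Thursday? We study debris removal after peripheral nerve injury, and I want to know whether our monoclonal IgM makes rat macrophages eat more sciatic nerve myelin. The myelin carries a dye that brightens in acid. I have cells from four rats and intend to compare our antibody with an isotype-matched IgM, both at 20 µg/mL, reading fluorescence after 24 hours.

Add a third arm to every plate: macrophages, myelin and antibody buffer alone. An isotype IgM may reduce feeding, so your antibody could outperform it while doing nothing.

For each rat, subtract background and compute antibody/buffer, isotype/buffer and antibody/isotype. Build confidence intervals across rats on the log scale, then back-transform. Conclude that macrophages eat more only if the antibody/buffer interval sits above 1. Specificity additionally requires the same of antibody/isotype.

The suppression evidence comes from one laboratory's microglial work, so let isotype/buffer tell you whether your macrophages behave similarly.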